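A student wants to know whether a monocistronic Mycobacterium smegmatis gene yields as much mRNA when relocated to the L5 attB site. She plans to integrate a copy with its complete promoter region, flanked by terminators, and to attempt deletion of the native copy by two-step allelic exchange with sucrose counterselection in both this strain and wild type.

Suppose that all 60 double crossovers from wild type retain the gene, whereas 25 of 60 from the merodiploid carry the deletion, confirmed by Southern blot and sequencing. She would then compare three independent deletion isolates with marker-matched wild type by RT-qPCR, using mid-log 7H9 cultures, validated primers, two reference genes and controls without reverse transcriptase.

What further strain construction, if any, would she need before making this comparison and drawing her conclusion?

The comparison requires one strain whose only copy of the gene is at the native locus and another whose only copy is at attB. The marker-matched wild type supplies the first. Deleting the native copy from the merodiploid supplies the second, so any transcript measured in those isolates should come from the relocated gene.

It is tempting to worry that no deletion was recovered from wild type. When would that call for more work? It would if she were asking whether cells can live without the gene. Failing to isolate a mutant is different from showing that it cannot grow, so she would then have to try removing or depleting the attB copy. Here she is comparing expression from two locations, and a null strain plays no part in that. Integrating first and deleting second has given her exactly the genotype she needs, as the Southern blot and sequencing confirm, and essentiality can stay an open question.

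Nothing else in the design calls for rebuilding. The gene is monocistronic, its promoter region moved with it, and the terminators limit transcription from neighbouring DNA. Any dosage difference due to distance from the replication origin is part of the effect of relocation that she wants to measure.

No further strain construction is needed. She should compare the three isolates with the marker-matched wild type as planned and draw her conclusion about relative mRNA levels for mid-log growth in 7H9.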